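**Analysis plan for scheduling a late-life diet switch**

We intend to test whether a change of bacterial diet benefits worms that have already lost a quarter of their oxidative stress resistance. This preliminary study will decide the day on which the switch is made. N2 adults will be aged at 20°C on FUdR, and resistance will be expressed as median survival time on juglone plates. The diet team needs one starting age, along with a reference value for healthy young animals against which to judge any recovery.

Each survival time arises from the dose a worm takes in and the defenses it has at that age. On juglone under these conditions, the net result is a rise to about day 3 followed by a decline, with day 1 adults surviving worse than day 12 adults. A day 1 reference would imply that nothing had been lost by day 12, and the switch would be scheduled too late or never. Locating the peak therefore comes first.

1. We will stagger synchronized cohorts to reach days 1, 3, 5, 8 and 12 together, on 25 µM FUdR from adulthood. Results differ between laboratories, so this series will establish our own reference age.
2. Each assay will use at least three biological replicates of 20 worms per age. In parallel, we will score fresh 240 µM juglone plates hourly, 2 mM paraquat plates with 25 µM FUdR daily, and plates at 37°C hourly for 8 hours.
3. Days 1 and 2 will be repeated without FUdR for juglone and heat, since the drug can improve heat survival. Any ranking it changes will be reported separately by condition.
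4. Hourly data will be analyzed by repeated measures ANOVA and paraquat data by log-rank test. Comparing rankings across stressors will show whether the decline extends beyond juglone.
5. For every age after an assay's own peak, we will calculate fractional loss as 1 − M(age)/M(peak), where M is median survival. We will add older cohorts if the juglone loss is still below 0.25 at day 12.

We expect the highest juglone median near day 3. The diet team will receive that highest median as its young reference, and will make the switch at the first sampled age after the peak whose median is 75% of it or less.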